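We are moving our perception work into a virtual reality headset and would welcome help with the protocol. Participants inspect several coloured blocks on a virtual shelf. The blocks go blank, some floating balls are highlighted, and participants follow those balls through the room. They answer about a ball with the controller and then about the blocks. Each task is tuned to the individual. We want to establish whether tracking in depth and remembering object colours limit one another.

Highlight the balls while the blocks are still coloured, keeping everything in view. At the end, mark one ball and recolour the blocks in the same frame. Only afterwards should the headset request one answer, selected randomly. Use identical scenes for single-task baselines.

Your current sequence encloses tracking within remembering. Participants can give the balls precedence, leaving memory to pay and disguising tracking's cost, however carefully you tune the tasks or order the responses.

The backing comes from small screen-based samples, so pilot this and examine both costs per person.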